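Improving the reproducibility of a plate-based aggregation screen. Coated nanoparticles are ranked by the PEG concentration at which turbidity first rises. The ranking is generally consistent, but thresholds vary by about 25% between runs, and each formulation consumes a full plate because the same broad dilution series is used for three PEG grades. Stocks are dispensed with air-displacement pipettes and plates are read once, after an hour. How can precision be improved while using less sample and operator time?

Fix the PEG dispensing first, then replace the broad series with a narrow one for each grade. Air-displacement pipettes underdeliver viscous stocks inconsistently, which could shift thresholds while preserving the ranking.

1. Prepare large batches of PEG working solutions by weight and freeze aliquots. Use positive displacement, or slow reverse pipetting. Weighing ten dispenses of stock and of water, allowing for density, will quickly show whether pipetting is responsible.
2. Use eight concentrations about 10% apart around each grade's expected threshold, in duplicate. Take that threshold from your existing plates, because with PEG-grafted particles, scaling from a long grade can badly underestimate the dose of a short one. That takes 48 wells per formulation, so two fit on a plate, and half-area plates roughly halve the volume again. Bracket unfamiliar formulations with four wells per grade first.
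3. Keep these series at twice final strength in a deep-well block. Combine with equal volumes of particles by multichannel, mixing identically and avoiding bubbles.
4. Seal the plate, hold the temperature constant and read automatically every five minutes for the hour, since the apparent threshold drifts with time.
5. Subtract blanks and interpolate the concentration giving a fixed turbidity rise at a fixed time. This is steadier than picking the first cloudy well.
6. Include a reference formulation in every run and report thresholds relative to it.

Trial this on three separate days. If duplicates agree but days still differ, check particle concentration, salt and stock age. If one PEG grade predicts the full ranking, use it alone for routine screening.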